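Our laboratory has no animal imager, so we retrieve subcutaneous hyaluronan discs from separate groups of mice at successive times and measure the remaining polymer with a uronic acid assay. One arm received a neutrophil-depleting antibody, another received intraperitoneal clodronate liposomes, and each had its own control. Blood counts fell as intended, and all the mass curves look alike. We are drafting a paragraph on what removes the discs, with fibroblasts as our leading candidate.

Crediting fibroblasts now would mistake fewer phagocytes in blood for no phagocyte activity in the disc.

Consider what produces each measurement. Remaining mass is starting mass minus accumulated loss. Oxidative loss depends on the cells inside the disc and on what each releases. Blood counts measure neither quantity. A disc keeps recruiting from whatever cells escape treatment, and if a little oxidant is enough, a tenth of the usual neutrophils could sustain nearly normal loss. Essential neutrophils and irrelevant neutrophils can therefore give the same curve. To separate them, you must switch the activity off.

1. Divide polymer content by the mean of an early harvest. Record the time to 50% and any initial plateau.

2. Dissociate extra discs early and near the control half-life. Include intracellular Ly6G staining, since the depleting antibody can mask surface staining. For each lineage, calculate residual fraction = depleted count/control count, and regard any remainder as possibly sufficient. Clodronate can clear most blood monocytes while sparing implant macrophages.

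3. Give priority to repeating the harvests in gp91phox-deficient mice and controls of the same sex and background. Their phagocytes lack the oxidative burst, so discs that depend on it should persist well after control discs vanish.

4. Irradiate another cohort and transplant stem cells. Measure both polymer and cells during the plateau and as loss starts. If neutrophils matter, loss should wait for their arrival, which may take roughly three weeks.

5. Weigh dried explants of oxidized alginate, which degrades by hydrolysis, from irradiated and healthy hosts. Equal loss argues against a general failure of clearance.

If impairment blocks loss and neutrophil return accompanies its resumption, report support for a key role of functional neutrophils. Until then, call their role unresolved. The evidence behind this approach is narrow, and both interventions affect other cells. Specificity would require neutrophil-restricted deletion or rescue with normal neutrophils.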